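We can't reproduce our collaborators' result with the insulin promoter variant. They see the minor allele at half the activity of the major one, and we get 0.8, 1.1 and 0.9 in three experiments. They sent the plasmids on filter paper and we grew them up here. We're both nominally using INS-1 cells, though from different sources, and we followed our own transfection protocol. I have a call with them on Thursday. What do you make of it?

I'd suspect the plasmids first, since a mix-up or mixed culture during recovery would give your ratio of about one. In order:

1. Both preps may carry the same allele. Get whole-plasmid sequencing of the tubes you transfected before Thursday, and retransform and pick single colonies if anything is wrong.
2. Your INS-1 cells may have lost the beta-cell factors that distinguish the alleles. Check insulin, Pdx1 and MafA expression and promoter activity over empty vector, and thaw an early passage if these are low.
3. Glucose, DNA dose or harvest time may matter, so try their exact protocol.

On the call, ask for their cells, DNA aliquots and raw readings, and whether the effect held across independent preps, since one poor prep can produce a twofold difference. Testing both labs' DNA in both cell stocks should settle it.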